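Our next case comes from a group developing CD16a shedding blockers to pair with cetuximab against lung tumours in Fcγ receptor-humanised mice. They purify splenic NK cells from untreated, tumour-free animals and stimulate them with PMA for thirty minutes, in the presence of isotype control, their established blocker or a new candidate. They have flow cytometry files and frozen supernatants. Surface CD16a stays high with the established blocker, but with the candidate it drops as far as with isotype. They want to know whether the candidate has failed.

Before calling low CD16a a failure, ask where the cells have been. After weeks inside an antibody-treated tumour, NK cells and macrophages can stain weakly despite an effective blocker, probably because receptor engagement and local cytokines alter synthesis and internalisation. In that setting you would judge the blocker on blood NK cells, asking whether it prevents the loss that cetuximab causes.

These cells, however, came from tumour-free mice and had half an hour of PMA. They met no coated targets and no tumour environment, and there was little time for changed synthesis to matter. The rapid loss after PMA is mainly cleavage, so you can read the staining in the ordinary way.

First, confirm that the detection clone competes with neither blocker, for example by staining unstimulated cells with and without each one.

Second, gate live CD45⁺CD3⁻NK1.1⁺ singlets, leaving CD16 out of the definition, and set positivity with a fluorescence-minus-one control.

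Third, calculate 100 × CD16a⁺ NK cells / all NK cells for every well, treating each donor mouse as one replicate.

Fourth, check that PMA with isotype gives a lower value than unstimulated cells. This establishes that there was a loss to prevent.

Fifth, compare each blocker with the stimulated isotype wells. The established blocker preserves the receptor, so the assay can detect protection. The candidate gives none.

Finally, measure soluble CD16a in the saved supernatants, using an assay that the blockers do not interfere with. An effective blocker should reduce release, whereas an ineffective one should leave it near the stimulated isotype level.

Provided the controls hold and the supernatants agree, report that the candidate does not block shedding at this concentration. The straightforward reading is the right one, and you need no blood samples from tumour-bearing mice to reach it.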